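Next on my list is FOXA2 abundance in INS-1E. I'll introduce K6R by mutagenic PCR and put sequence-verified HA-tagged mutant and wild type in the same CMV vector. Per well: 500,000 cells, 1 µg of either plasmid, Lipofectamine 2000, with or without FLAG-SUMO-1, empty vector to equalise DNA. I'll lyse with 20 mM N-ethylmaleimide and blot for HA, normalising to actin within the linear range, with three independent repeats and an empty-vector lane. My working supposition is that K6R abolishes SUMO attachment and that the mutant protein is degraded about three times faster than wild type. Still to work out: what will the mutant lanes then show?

Band intensity reflects synthesis as well as degradation, and actin cannot tell you whether the mutant plasmid was delivered or expressed less well. To mimic your proposed effect, though, synthesis would have to fall about threefold. A single codon change in the same CMV vector is unlikely to do that to transcription or mRNA stability, and comparable plasmid preparations should differ much less. Recloning the verified insert also avoids backbone errors from PCR.

Harvesting before steady state would shrink the difference, but FOXA2 turns over quickly enough that a usual 24 to 48 hour harvest should show most or all of it.

Expect the mutant lanes to show a weaker HA band at the normal FOXA2 position, roughly a third of the total wild-type signal after actin normalisation. They should lack the SUMO conjugate, which in wild-type lanes should run roughly 15–20 kDa higher and be clearest with FLAG-SUMO-1. Added SUMO-1 should neither shift nor rescue K6R, although it may raise wild type and widen the gap. Check a longer exposure or load extra mutant lysate before calling the conjugate absent, since it will be a minor band. A cycloheximide chase would then measure the faster degradation directly.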